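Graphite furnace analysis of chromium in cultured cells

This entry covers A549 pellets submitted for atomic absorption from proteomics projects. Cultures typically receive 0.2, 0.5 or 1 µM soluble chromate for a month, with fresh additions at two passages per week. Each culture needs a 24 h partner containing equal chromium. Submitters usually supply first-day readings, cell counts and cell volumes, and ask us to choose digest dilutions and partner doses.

1. Request pilot pellets from weeks one and two before assigning doses. Burdens can stabilise near one third of the first-day reading despite redosing and poorer growth, so projecting upward would overdose the partners.
2. Require consistent density, medium volume and time since dosing, because each may affect the reading.
3. Dilute sparingly, or chronic digests may fall below the quantification limit. For 1 µM cultures, cover the digest equivalent of 20–400 µM intracellular chromium, centred on 90 µM. Scale down for lower doses.
4. Divide chromium amount by total cell volume and subtract untreated background, so that pellets are comparable.
5. Once the weekly readings agree, estimate each partner dose as test dose × chronic burden / 24 h test burden. Bracket it at equal density and interpolate, since low-dose uptake may not be proportional.
6. Recheck sister cultures at final harvest. Test cells between feeds for missed peaks, and spent medium for depletion.

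The one-third figure has limited support and no established mechanism, so always use the submitter's own pilot values.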